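Working out how many cells have silenced each X chromosome is the aim of the RNA method I've been reading about. It relies on unequal expression of the two copies. But some samples are unequal on non-sex chromosomes as well, perhaps because they mix individuals, and including them overstates skewed silencing. My note to myself is that a readout aimed at one process can inherit a peculiarity of the whole sample.

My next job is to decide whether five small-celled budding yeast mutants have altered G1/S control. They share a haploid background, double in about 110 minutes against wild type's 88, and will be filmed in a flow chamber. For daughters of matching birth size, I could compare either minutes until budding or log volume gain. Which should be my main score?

My mutants have their own pervasive peculiarity, which is sluggish growth. It enters volume gain as general imbalance enters the X ratio, since log gain is specific growth rate times duration. I'd see a deficit of about a fifth with perfectly normal timing, and might announce five missing inhibitors. Dropping the affected samples, as the RNA method does, would leave me no mutants.

I couldn't have deduced it, but size-matched wild-type daughters take about equally long over G1 at doubling times of 86–124 minutes. So I'll score minutes, and check that wild-type duration curves coincide on carbon sources spanning my growth rates. With at least 100 daughters per strain, I'll average the mutant-minus-wild-type median durations over ten shared birth-size bins. Reduced gain with normal duration will go down as a growth defect.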